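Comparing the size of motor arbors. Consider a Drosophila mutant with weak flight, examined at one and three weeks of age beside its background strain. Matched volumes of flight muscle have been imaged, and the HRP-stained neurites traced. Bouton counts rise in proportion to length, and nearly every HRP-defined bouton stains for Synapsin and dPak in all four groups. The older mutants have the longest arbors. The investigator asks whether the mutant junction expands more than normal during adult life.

A quick reading of length can mistake deterioration for healthy growth. This happens when aging terminals lose synaptic proteins while their membrane, which HRP labels, persists or extends. Here, however, boutons keep pace with length and retain both markers, so the added arbor carries synaptic structures and length can be read at face value. Average the traced lengths within each fly, then calculate (old − young mutant mean) − (old − young control mean). Test this as a genotype-by-age interaction. A reliably positive value shows excess expansion of the junction.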